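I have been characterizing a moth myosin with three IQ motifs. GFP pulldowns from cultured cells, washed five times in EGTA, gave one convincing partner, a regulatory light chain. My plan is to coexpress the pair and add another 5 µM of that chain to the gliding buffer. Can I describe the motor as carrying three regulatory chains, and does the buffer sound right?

Washed beads report the tightest binder, so calmodulin could fill two of your sites yet leave no trace. Hold off on that assignment. Compare pulldowns in 1 mM calcium and 1 mM EGTA against IQ-deleted controls. Whatever appears, include calmodulin during expression and purification. Then titrate calmodulin (0–10 µM) and regulatory chain into EGTA gliding assays, individually and combined. Your proposed supplement could slow the motor, probably by taking calmodulin's places. If you see that pattern, coexpress the regulatory chain and supplement only with saturating calmodulin.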